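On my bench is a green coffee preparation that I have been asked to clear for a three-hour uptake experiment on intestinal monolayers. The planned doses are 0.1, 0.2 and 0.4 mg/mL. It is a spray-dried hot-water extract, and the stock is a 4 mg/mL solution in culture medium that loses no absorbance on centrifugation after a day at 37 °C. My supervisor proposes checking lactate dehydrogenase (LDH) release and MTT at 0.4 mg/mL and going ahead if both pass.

Can the highest dose speak for the other two? It may not when an ethanol stock sheds hydrophobic material on entering medium, because the cells might then meet less of the harmful fraction at the top dose than lower down. Here I have a water extract that stays dissolved in warm medium at ten times our highest dose. Exposure should follow concentration, so my supervisor's plan is sound.

1. I will dilute the stock tenfold in medium to give 0.4 mg/mL and confirm that the pH is unchanged.

2. I will assign replicate monolayers to extract, plain medium and full lysis. Plain medium is the vehicle control, as there is no organic solvent. Cell-free blanks will account for the extract's colour.

3. After three hours, I will collect the medium and measure LDH. Percentage release is 100 × (treated − vehicle) / (lysis − vehicle), using blank-corrected readings, and I will set the limit at 10% beforehand.

4. I will wash the same monolayers well before adding MTT, since leftover polyphenols can reduce the dye themselves. I want a signal close to the control, though that would not cancel a failed LDH result.

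5. I will compare lysate with and without 0.4 mg/mL extract. Matching activities will tell me that a low LDH reading can be believed.

6. If these checks pass, I will approve all three doses for three hours. If the cells show damage, I will test 0.2 and 0.1 mg/mL, continuing downward if necessary.

7. During the uptake experiment, I will take a little medium from each well for the usual LDH confirmation, because leaky cells give unreliable uptake values.

Nothing here calls for an extended dilution series or more solubility work. I will book the plate reader and run the single-dose check as proposed.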